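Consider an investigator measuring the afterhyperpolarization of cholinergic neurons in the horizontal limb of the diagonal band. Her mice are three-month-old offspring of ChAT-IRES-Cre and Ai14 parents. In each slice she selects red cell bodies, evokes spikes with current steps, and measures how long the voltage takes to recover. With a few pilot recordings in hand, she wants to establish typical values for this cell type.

The red signal arises when Cre removes a stop cassette from the reporter gene. Removal is permanent, so fluorescence shows that Cre was present at some age, and cannot alone establish adult identity. A Cre-dependent virus given to an adult reports only Cre activity after injection.

For basal forebrain ChAT-Cre labeling, this distinction usually matters little. Nearly all cells marked by a cross are cholinergic, as are roughly nine in ten or more after viral injection. The investigator can therefore keep her mice, provided she verifies them, because laboratories have had mixed results.

1. Immunostain sections for ChAT at the recording age.
2. Within the diagonal band, calculate specificity as the number of double-labeled cells divided by the number of reporter-positive cells. A working target is 95% or more.
3. Inspect every mouse, and exclude the occasional animal with obvious off-target expression.
4. Cut 250 µm coronal slices in cold NMDG solution, and fill patched cells with biocytin for later identification.

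If the cross fails the check, the viral procedure is as follows.

1. Obtain serotype 10 hSyn-DIO-mCherry at a few times 10^12 genome copies per ml, and confirm atlas coordinates with a pilot injection.
2. Deliver about 30 nl unilaterally to driver mice around eight weeks old, including histology animals, and to Cre-negative littermates.
3. After four weeks, apply the same ChAT criterion. If Cre-negative tissue is labeled, reduce the titer or replace the batch.
4. Slice and record as above, away from the track. In chemogenetic experiments, label the controls virally as well.

Should the project extend to GABAergic neurons, virus becomes the first choice. A Vgat-IRES-Cre cross can mark more than half, and in places nearly all, of the cholinergic population, whereas adult injection marks very little of it. Verify that driver by in situ hybridization for Vgat.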